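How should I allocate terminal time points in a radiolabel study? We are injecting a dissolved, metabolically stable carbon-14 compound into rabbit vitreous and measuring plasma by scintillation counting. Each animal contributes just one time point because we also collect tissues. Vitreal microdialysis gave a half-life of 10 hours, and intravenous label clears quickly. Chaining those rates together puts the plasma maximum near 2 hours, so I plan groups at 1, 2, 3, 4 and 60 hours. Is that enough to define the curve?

Your probe measures disappearance from the vitreous, so nothing you have measured times arrival in blood. A second, similarly slow stage could put the maximum at 10–24 hours, inside your 56-hour gap, and you cannot resample these animals.

Before assigning groups, run your present model beside one with a transit amount B, where dB/dt = k1·A − k2·B. Here A is vitreal label, k1 is 0.069/h, and k2·B replaces k1·A as plasma input. Sweep k2 from 0.023 to 0.21/h.

Retain early groups, because some compounds really do peak within an hour or two. I would spread animals over 0.5, 1, 2, 4, 8, 12, 18, 24, 30, 45 and 60 hours, adding ear bleeds if your protocol permits them.

Then fit k2 to the pooled plasma concentrations, with the microdialysis and intravenous rates held constant. The case for a delay is narrow and not every lab sees one, so check whether it improves the fit to your upslope, maximum and tail. Agreement in total AUC proves nothing here, as both models return dose/clearance. If k2 comes out much larger than k1, your original model will do.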